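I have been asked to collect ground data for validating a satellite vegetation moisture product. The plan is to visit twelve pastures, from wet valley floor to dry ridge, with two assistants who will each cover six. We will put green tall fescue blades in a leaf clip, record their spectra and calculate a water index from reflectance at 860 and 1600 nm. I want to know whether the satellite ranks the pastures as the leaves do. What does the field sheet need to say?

A hasty ranking could call six pastures wetter just because one assistant habitually clips the underside. In durum wheat flag leaves, the lower face reflects less near 1600 nm, so it reads wetter on an index like my (R860 − R1600)/(R860 + R1600). If fescue does anything similar, I could blame the satellite for our own handling.

I can't assume that fescue has the same gap, or even the same direction, so I will first scan both faces of about 20 blades from the wettest pasture and 20 from the driest. I will compare the mean lower-minus-upper difference within blades with the difference between pastures. If it is a meaningful fraction of that difference, faces must never be mixed on this index.

I also want a fallback for unlabelled scans. Equivalent water thickness, from fitting the PROSPECT 5 leaf model, shows no detectable face effect in durum, so I will put it through the same check.

The field sheet will tell everyone to scan the upper face and record the face for every scan.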